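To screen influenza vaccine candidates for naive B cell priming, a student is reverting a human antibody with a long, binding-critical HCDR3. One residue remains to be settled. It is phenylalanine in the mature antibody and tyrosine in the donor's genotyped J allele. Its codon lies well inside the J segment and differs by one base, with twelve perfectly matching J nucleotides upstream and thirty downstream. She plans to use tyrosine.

**1. When is alignment insufficient for choosing such a residue?**

It falls short at ambiguous junction positions, where trimming and nucleotide addition vary between cells. The commonest residue in unexposed repertoires then represents vaccine recipients better than one donor's ancestor does.

**2. Is this such a position?**

No. Long matches on both sides show that the codon is templated by J, and the single difference is readily explained by somatic mutation.

**3. What should she do?**

She should revert it to tyrosine as planned and begin screening. This position needs no repertoire search.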